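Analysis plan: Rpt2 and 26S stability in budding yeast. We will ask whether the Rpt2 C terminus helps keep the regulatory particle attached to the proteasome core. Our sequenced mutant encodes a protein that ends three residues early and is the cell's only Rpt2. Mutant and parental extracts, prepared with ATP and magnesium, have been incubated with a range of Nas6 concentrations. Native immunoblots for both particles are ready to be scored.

The comparison will proceed with the existing strain. Allele choice becomes a concern when only the final residue is missing, because Rpt2 shortened that way can withstand Nas6 even though its tail contributes to stability. Our allele already removes the entire three-residue HbYX docking motif, so no further construct is needed.

We will compare each treated lane with the same strain's untreated lane. Loss of doubly capped proteasomes with gain of free regulatory particle, seen in the mutant but not the parent, will be read as evidence that the tail stabilizes the interface.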